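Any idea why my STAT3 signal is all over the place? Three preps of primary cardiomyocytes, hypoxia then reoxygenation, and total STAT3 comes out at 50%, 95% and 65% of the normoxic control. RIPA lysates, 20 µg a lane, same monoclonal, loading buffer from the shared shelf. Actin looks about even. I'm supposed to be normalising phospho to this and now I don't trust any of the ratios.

My first suspect is exhausted reductant in that shared loading buffer. Oxidative stress can link STAT3 into disulfide-bonded oligomers, which deplete the 88 kDa band if reduction is incomplete.

Rerun the same lysates in old buffer versus fresh buffer with 100 mM DTT, five minutes at 95 °C, and probe the uncut membrane. If the monomer recovers, the buffer was your problem. That holds even if upper bands are faint or absent in the old buffer, since oxidation might also hide monomer from your antibody until it's reduced.

Otherwise, STAT3 may be lost in the RIPA pellet, so blot that or lyse directly in hot 2% SDS. The loss could also be real, reflecting variable injury between preps, so compare LDH release and standardise reoxygenation timing.

Hold off on the ratios until you've rerun both phospho and total, and report each against a total protein stain too.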